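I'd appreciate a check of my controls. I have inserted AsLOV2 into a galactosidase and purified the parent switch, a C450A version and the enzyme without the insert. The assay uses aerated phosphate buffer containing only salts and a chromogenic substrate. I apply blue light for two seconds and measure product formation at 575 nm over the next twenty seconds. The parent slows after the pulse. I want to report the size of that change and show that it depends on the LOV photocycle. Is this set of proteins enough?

Yes, go ahead with C450A. Cysteine mutants become doubtful controls when cells are illuminated for hours while a reporter accumulates. Substantial switching can persist there, possibly through flavin photoreduction, and Q513L is the better first choice. You are giving purified enzyme a two-second pulse, without added reductant, and reading its rate immediately. There is no prolonged exposure or gene expression to magnify a small residual response.

1. Match the enzyme concentrations and confirm from absorbance spectra that both LOV proteins contain flavin. Prepare them under red light and let them recover fully in darkness.
2. Measure all three proteins with and without the pulse, using the same temperature, substrate concentration and timing. Use a fresh aliquot for each of at least three replicates, and confirm that the measuring beam contains no blue light.
3. Run substrate without enzyme under both conditions to obtain blank rates.
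4. Fit the early, linear part of each trace. The parent starts recovering when the pulse ends, so shorten the fitting window if its trace curves, and use that window for every sample.
5. Calculate (dark rate − dark blank)/(light rate − light blank) for each protein, and report the absolute rates and replicate spread as well.
6. Confirm that C450A has a ratio near one and a rate resembling the parent's in darkness. An inactive preparation would tell you nothing. The enzyme without the insert should also be unaffected, which argues against heating or direct light damage.

Labs report mixed results with locked mutants, and short assays are not guaranteed, so step 6 is your own check. If it passes, attribute the parent's change to the photocycle as usual. You need no additional mutant for this experiment. Revisit the choice if you later move to overnight illumination in cells.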